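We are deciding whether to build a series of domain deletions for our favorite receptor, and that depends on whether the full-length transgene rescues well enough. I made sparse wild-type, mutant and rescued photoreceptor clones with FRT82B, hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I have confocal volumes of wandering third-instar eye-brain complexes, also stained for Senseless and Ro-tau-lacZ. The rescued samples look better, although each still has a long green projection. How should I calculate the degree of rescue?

The usual approach treats every green projection as clonal, but that assumes Tub-Gal80 keeps everything else dark. With this driver and reporter, expect GFP in Bolwig's nerve, the larval optic nerve, whether or not clones exist. It extends past the lamina and may well be your persistent projection. Counting it adds a false error to each hemisphere, which in sparse clones can make fully rescued animals look defective.

1. Establish the background. Raise the complete genotype without heat shock and look for a single green bundle passing through the stalk into the lobe, with no labeled retinal growth cones in the lamina or medulla. A GFP-negative control reports only autofluorescence. The pattern rests on limited qualitative evidence and has no tested explanation, so confirm it with your Gal80 insertion.

2. Remove the nerve from every count before scoring anything else. Its route runs from near the mouth hooks, over the eye-antennal disc and along the stalk to the larval optic neuropil, and it has no somata in the disc. Where it is absent, check the dissection, the imaging depth and the presence of both driver and reporter.

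3. Require a GFP-positive soma in the disc for each axon you score. Keep induction sparse, and reimage volumes that omit part of the disc, stalk or lobe.

4. Sort the traced cells, using nuclear Senseless for R8 and Ro-tau-lacZ for R2-R5. Finding lacZ in your long projection settles nothing, because the nerve is also positive.

5. For each genotype, calculate p, the fraction of traced R2-R5 axons ending beyond the lamina. Measure the wild-type value too, as a few axons near the nerve normally continue into the medulla. Provided the mutant clearly exceeds wild type, fractional rescue is (p mutant − p rescued) / (p mutant − p wild type).

6. Audit the scores. Samples with no labeled disc cells should return zero axons. Labeling throughout the photoreceptor field suggests Gal80 is missing, whereas a lone green nerve does not.

Build the deletions if the corrected rescue value is close to one and consistent across animals.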